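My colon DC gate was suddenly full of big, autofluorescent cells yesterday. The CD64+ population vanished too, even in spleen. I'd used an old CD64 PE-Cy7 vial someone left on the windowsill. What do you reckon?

That vial is almost certainly dead. Light and warmth break down PE-Cy7, so your macrophages looked CD64-negative and fell into the DC gate, being large, autofluorescent, MHCII+ and often CD11c+. Losing the spleen signal too points to the reagent rather than the gut prep.

To confirm, stain compensation beads with the old vial and a fresh one, and run both at yesterday's settings.

- If the old vial gives weak PE-Cy7 and extra PE signal, the tandem has degraded. If it's dim in both, it has bleached or denatured. Bin it either way.
- If both vials look dim, check the detector voltage, filter and daily QC.
- If both look fine, check whether CD64 was left out of the mix or the wrong compensation was applied, then compare them on splenocytes.

Titrate the replacement, make a new compensation control from that same vial, and store it dark at 4°C. If you're stuck meanwhile, MerTK or F4/80 will remove most macrophages, although some cDC2s express F4/80.

You may rescue yesterday's data by gating out F4/80-high or autofluorescent cells, but I'd repeat anything that depends on CD11b+ DC counts. The CD103+ subsets should be more trustworthy, provided none of your gating markers was on PE, where the degraded tandem gives false positives that your usual compensation won't remove.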